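Things that we build to be off are often partly on. Neuroscientists trace serotonin fibres with a fluorescent reporter designed to stay dark unless a cell contains the enzyme Cre. Some cells without Cre express it anyway, so other neurons' axons get onto the map. The design says what should be silent, but only an independent measurement tells you what is.

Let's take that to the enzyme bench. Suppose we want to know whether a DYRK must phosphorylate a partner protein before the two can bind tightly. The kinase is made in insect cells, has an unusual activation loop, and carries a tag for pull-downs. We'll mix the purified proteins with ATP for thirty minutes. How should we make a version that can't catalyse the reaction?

Whatever we change, we'll be asking a small alteration to deliver total silence. If it doesn't, the leftover activity gets credited to something else. Our mutant is the reporter that should stay dark, and the phosphates it adds are the stray axons. The partner would still bind, and we'd wrongly announce that phosphorylation is unnecessary. An anatomist can stain the fibres to sort them afterwards, but we have the chance to choose a better tool beforehand.

Most of you would change the ATP-binding β3 lysine to alanine. In at least one divergent DYRK, that leaves about half the activity. Yet that mutant is strongly dominant negative in cells, where much less active ones may have no effect.

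So build several candidates. Include the lysine mutant, change the activation-loop tyrosine to phenylalanine, and separately alter the atypical loop residues and the catalytic aspartate. Find linear assay conditions with wild type, then test equal amounts of them all against a mock purification. Take a well-behaved mutant with near-background activity into your pull-down.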